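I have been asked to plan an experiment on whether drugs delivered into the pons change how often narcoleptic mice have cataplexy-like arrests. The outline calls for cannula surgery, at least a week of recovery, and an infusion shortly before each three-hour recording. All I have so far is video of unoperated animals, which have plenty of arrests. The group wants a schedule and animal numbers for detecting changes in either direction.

Every control count will come from a mouse that has been implanted, handled and freshly infused. My videos include none of that. Together those steps can take away about 95% of arrests, possibly through stress, while intraperitoneal saline leaves the rate about where it was. A modest allowance for surgery would therefore leave me badly underpowered.

I will pencil in 5% of our unoperated count, try 2% and 10% too, and expect at least half the vehicle recordings to be blank. That assumption is thinly supported, so I will replace it with pilot counts taken before surgery, after recovery alone and after vehicle.

For 80% power at two-sided 5%, my crossover needs n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the summed vehicle count per mouse and R the rate ratio. If m is 0.5, quadrupling takes about 11 mice and halving nearly 100, before I simulate extra variability.

I can offer the group a randomized test for large increases against vehicle, with sessions five days apart. Testing decreases requires a higher vehicle rate first.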